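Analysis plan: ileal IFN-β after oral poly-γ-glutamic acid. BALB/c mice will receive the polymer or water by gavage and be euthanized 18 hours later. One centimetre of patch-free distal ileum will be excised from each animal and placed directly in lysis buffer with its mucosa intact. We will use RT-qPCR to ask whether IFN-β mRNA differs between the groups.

A hasty report might blame a flat result on lost villi, which would be wrong here. That risk belongs to overnight explants, where villi carrying the IFN-β response to this polymer can fall into medium that is then discarded. Our tissue passes straight from mouse to lysis buffer, villi included.

We will subtract reference Cq from IFN-β Cq for each animal, compare these ΔCq values between groups, and report fold change as 2^−(mean treated ΔCq − mean control ΔCq). One whole-tissue extraction per mouse is the right harvest.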